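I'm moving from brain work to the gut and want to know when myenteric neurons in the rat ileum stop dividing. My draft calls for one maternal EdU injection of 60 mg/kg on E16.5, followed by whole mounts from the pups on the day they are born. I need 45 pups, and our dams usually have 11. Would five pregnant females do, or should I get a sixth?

Cut the dose to 25 mg/kg before adding a female. Whichever tissue you study, the whole embryo is exposed, and one 60 mg/kg injection can cause enough toxicity to make 11 pups per dam optimistic. Between 10 and 25 mg/kg, rat litters are little affected and brain neurons label well. That range is approximate and gut labeling needs confirming, so stain ileum from the first litter and compare early births with your records. Fix faint signal through the click reaction first. If litters hold up, let their ordinary variability decide the sixth dam.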